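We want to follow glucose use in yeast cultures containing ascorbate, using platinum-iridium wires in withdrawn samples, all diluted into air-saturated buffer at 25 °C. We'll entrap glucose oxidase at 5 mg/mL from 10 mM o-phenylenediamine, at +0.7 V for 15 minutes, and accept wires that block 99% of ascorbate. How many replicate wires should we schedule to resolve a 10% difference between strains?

Oxygen shortage in the cultures is the obvious worry for an oxidase sensor, but you will be measuring in air-saturated buffer.

What matters more is that your acceptance rule tests what the coating keeps out, while your precision depends on what it holds. When both properties come from a single growth step, the barrier can be complete with very little working catalyst inside. Replication then averages the noise on a small signal, but leaves any systematic background in place.

Here every wire could pass and still respond feebly to glucose. The slight ascorbate leak would become a much larger share of the reading, making glucose look too high and possibly blurring your strain difference.

Settle the bath before fixing the number of wires. Despite its generous enzyme-to-monomer ratio, a 10 mM bath can load far less active enzyme than a 300 mM bath, giving around a fiftieth of the sensitivity with equal blocking. At 300 mM, you can probably drop to 1 mg/mL enzyme without loss.

Findings vary between laboratories, so pilot about six wires from that recipe and six from yours. Measure glucose and ascorbate currents at your diluted samples' concentrations, and choose the lower ascorbate-to-glucose ratio. Then calculate replication from that recipe's scatter together with the variation between cultures, and add a minimum glucose response to your acceptance rule.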